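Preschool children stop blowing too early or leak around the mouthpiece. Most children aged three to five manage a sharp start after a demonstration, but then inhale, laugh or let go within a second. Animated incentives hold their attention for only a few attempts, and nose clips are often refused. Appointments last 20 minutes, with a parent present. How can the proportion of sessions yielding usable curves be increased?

Your best gain is probably to score these sessions by preschool criteria. Young children can empty their lungs in about a second, so report FEV0.75 or FEV0.5, which can be usable even when FVC isn't. Aim for two curves agreeing within 0.1 L or 10%, and rescore some rejected sessions to see how many you recover.

Then look at the remaining failures. An abrupt drop in flow means early stopping, while a smooth but small curve suggests a leak or incomplete inspiration.

- For early stopping, rehearse with a party blower, keeping it unrolled while the parent counts to three. Send one home before the visit if possible.
- For leaks, use a small mouthpiece, teach "teeth on, lips tight", and hold the sensor yourself.
- Save the animation for recorded attempts. Choose a game that rewards sustained blowing, with a target just within reach, since candles mainly encourage short puffs.
- Skip refused nose clips, as they make little difference to forced expiration.

Allow about five minutes for practice and ten for testing, in bursts of three or four blows. Have the parent take a turn, but let only one person coach.

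If nothing is usable by then, finish with a sticker and rebook, because children often do better next time. Oscillometry needs only quiet breathing and is the best fallback, especially at three.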